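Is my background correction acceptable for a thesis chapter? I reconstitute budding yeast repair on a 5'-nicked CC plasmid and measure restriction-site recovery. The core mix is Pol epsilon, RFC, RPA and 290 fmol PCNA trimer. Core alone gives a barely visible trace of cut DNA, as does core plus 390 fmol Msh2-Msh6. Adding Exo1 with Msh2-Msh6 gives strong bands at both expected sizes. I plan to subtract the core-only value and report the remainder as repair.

Best answer: Yes, go ahead with that subtraction.

A core-only blank becomes misleading when abundant Pol delta is the polymerase. Pol delta can restore the site by displacing the nicked strand, and a slight excess of Msh2-Msh6 over PCNA nearly abolishes that activity. The core lane then contains a sizeable signal that does not carry over into reactions with Msh2-Msh6, and subtracting it understates repair.

Your polymerase is Pol epsilon, which does not displace strands. Although your Msh2-Msh6 to PCNA ratio is about 1.3, there is no displacement product for it to suppress. Your two low lanes are what one would expect, and either gives essentially the same baseline.

For each lane, divide the cut DNA signal by the total DNA signal. Subtract the core-only fraction from the complete reaction's fraction, then report the mean and spread across independent reactions. Show the controls beside the complete reaction, along with Exo1 without Msh2-Msh6 if you want to claim dependence on Msh2-Msh6. You do not need a PCNA titration to explain the faint lanes.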